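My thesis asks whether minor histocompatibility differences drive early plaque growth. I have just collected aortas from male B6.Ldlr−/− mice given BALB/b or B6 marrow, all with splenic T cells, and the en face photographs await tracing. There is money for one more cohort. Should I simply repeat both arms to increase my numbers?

Spend it on four concurrent groups, giving each donor's marrow with and without T cells. Your answer is the BALB/b mean plaque area with T cells minus the BALB/b mean without them. The B6 pair merely checks that matched T cells produce no similar rise.

Repeating the old arms could make harm look protective. BALB/b grafts can yield smaller plaques than B6 grafts while their T cells worsen lesions, probably because the marrow carries inherited resistance. Not every laboratory agrees, so check by testing the donor-by-T-cell interaction in your cohort.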